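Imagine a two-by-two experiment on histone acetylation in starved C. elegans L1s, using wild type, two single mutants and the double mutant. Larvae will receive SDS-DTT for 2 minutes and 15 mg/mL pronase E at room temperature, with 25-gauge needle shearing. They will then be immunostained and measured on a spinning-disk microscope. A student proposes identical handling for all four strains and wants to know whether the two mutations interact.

Question 1. Why might equal digestion times mislead the student?

Answer. Equal times need not give equal antibody access. There are hints, well short of controlled evidence, that some strains permeabilize in about 7 minutes and others in up to 30. If the double mutant alone were slow, its faint staining could pass for a genetic interaction.

Question 2. How can the student tell when a tube is ready?

Answer. The student should view 1–2 µL under a dissecting microscope at intervals of a few minutes, starting ahead of the 7-minute mark. When broken larvae and individual cells become more frequent, 900 µL of egg buffer goes in per 100 µL of pronase. Larvae stopped this way can be stained, but an advantage over fixed timing remains unproven.

Question 3. When is a common time acceptable?

Answer. It is acceptable once a pilot supports it. Each genotype needs duplicate pellets on two days, scored blind, with age, volume, reagents and shearing held constant. If all reach the endpoint together, use that time and check occasional drops. If genotypes or duplicates diverge, follow every tube to its own endpoint.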